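How can a cell lose working machinery and show no defect? Yeast mothers use mitochondrial division to help keep protein aggregates from their buds. Delete the division gene, however, and continued fusion builds nets that trap the aggregates anyway. The defect appears when fusion is deleted too.

Mammalian cells lacking the sorting factor AP-1 still empty cargo from the Golgi, their dispatch compartment, at normal speed. It leaves in tubules that depend on microtubules, and disrupting those reveals the delay. In both cases, a second process delivers the outcome being scored.

Consider a worked case.

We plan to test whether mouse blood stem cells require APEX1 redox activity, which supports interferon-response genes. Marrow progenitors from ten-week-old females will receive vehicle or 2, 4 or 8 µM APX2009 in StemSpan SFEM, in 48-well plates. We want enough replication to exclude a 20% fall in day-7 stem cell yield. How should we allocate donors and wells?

Yield, like aggregate retention or cargo exit, says nothing about how it was achieved. The inhibitor corresponds to the deletion, and the nets and tubules probably have their counterpart in inflammatory cytokines, released as cells differentiate in albumin-containing SFEM. More donors would merely narrow the confidence interval around a misleading absence of effect.

The match is imperfect, because no single bypass has been identified for removal, and albumin may also bind the drug. We therefore change the whole medium.

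SFEM conceals this dependence even at increased doses, so reassign the high-dose wells to low-inflammation medium with 0.1% polyvinyl alcohol (PVA). Give every donor four conditions: vehicle and 2 µM inhibitor in each medium. Expect about half the usual yield with inhibitor in PVA. Calculate R, the treated count divided by the vehicle count, and use a pilot's donor-to-donor variation in log(R in PVA) − log(R in SFEM) to set the number of mice.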